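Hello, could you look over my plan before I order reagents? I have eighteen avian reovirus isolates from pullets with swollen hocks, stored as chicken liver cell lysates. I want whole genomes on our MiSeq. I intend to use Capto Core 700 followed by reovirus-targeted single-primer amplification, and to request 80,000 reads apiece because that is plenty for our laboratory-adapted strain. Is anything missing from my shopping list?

Yes, order reagents for chicken rRNA depletion. Host RNA survives your two enrichment steps, typically leaving field isolates just 1–5% viral, even when an adapted strain performs well.

After resin treatment and extraction, anneal DNA probes to chicken 18S, 28S and mitochondrial RNAs. Apply RNase H, then DNase I, and purify on beads. Only then reverse-transcribe and amplify.

This usually makes over half the reads viral. Evidence is limited and isolates vary, so budget for 10% until you have mapped a small trial batch of your own against host and virus.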